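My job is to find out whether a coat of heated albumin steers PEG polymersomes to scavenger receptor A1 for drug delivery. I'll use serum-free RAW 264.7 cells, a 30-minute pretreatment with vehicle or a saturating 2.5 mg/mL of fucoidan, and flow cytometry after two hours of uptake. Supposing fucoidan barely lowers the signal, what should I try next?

Most people would suspect too little competitor, but this dose is already saturating.

What bothers me is using the difference made by one additive as the size of one pathway. If the additive touches a second contributor, the difference contains both. Honey researchers meet this when they destroy peroxide with catalase: the enzyme can also blunt another antibacterial ingredient, methylglyoxal, inflating peroxide's apparent share.

My error would go the opposite way. In these cells and conditions, fucoidan increases uptake of protein-free polymersomes regardless of surface chemistry, though the reason is unknown. Extra uptake could replace what receptor blockade removes, and I might abandon a coating that works.

So before changing the coat, I'll measure fucoidan's enhancement and judge the coated result against it. I need bare and coated particles from one batch, each with fucoidan and vehicle, on washed cells without serum so the bare ones stay bare. After background subtraction, I'll compare fucoidan-to-vehicle ratios within each replicate. Equal rises would give no evidence of recognition. A clearly lower ratio for coated particles would justify keeping the coat and confirming the receptor by knockdown.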